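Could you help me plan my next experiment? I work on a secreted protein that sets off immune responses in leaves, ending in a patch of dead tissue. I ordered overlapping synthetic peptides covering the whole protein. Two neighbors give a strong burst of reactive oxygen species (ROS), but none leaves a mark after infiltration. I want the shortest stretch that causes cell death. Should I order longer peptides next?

Retest the ROS-active region on a carrier first. A segment can be nonlethal as a free peptide yet kill as a fusion, so longer peptides could exaggerate the minimum.

Express the shared core, a slightly extended version and stepwise truncations behind His-tagged maltose-binding protein (MBP). Purify them, leave MBP attached, and infiltrate at equal molarity, around 1 µM if that far exceeds the full protein's half-maximal dose. Include MBP alone and the full-length fusion. Call a segment inactive only when its intact fusion repeatedly resembles MBP while a longer one kills. Keep using peptides for ROS.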